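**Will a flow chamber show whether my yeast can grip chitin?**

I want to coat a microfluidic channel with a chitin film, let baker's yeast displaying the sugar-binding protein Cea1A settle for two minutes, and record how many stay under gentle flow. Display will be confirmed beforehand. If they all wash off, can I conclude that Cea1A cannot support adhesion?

**Best answer:** Not from that channel alone. On New England Biolabs chitin beads, these yeast lack specific adhesion in short assays until partial chitinase digestion makes them bind efficiently. Your film might hide a working binder too, though the bead result cannot establish that.

Lightly digest some coated channels with chitinase, check that the film survives, and flush out released sugars. Run displaying and non-displaying cells through treated and untreated channels at equal flow. Keep untreated film if it retains displaying cells specifically. If only digested film does, verify competition by free N-acetylglucosamine and use that.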